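# Calcium softens heat-set pulse protein gels in compression without lowering their small-strain stiffness

In concentrated pulse protein suspensions set by heat, two common measures of gel strength disagree. Adding calcium chloride without acid lowers compression hardness, while the small-strain storage modulus, G′, shows no clear change. This happens in air-classified (dry-separated, starch-containing) pea, lentil and faba bean concentrates at 15% protein, with 10–30 mg calcium per gram of protein, heated at 95 °C for 15 minutes. Ranking such formulations by hardness alone therefore suggests a loss of stiffness that the modulus does not show.

Hardness is measured at large deformation, where voids concentrate stress. G′ describes a barely deformed gel. Heat-set faba gels contain visible bubbles even after the suspension has been spun at 1000× g for one minute and skimmed, and the voids are larger with 30 mg calcium per gram of protein than with no additive.

Trapped air is a possible reason for the softening. Calcium turns most of these suspensions into weak gels before heating, which may hold bubbles that heat then merges into voids. However, calcium and the pH drop it causes could instead produce coarse aggregates and a porous, brittle network. Either could give lower hardness at similar G′, so the mismatch does not justify dismissing the softness as an air artifact.

A workable approach under either explanation is to read hardness alongside G′ and photographs of cut cross-sections, although these won't identify the cause. Measure G′ within the linear strain range at one frequency, such as 1 rad/s. To check your own system, heat-set replicate portions of one batch with and without calcium and compare both measurements. If hardness falls while G′ holds or rises, hardness is not tracking small-strain stiffness.

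The softening is not a general effect of coagulants. Acidification alone with glucono-δ-lactone generally leaves heat-set hardness unchanged or higher. Calcium still softens heat-set gels first acidified to pH 5.5, but not those acidified to pH 4.5. Unacidified gels set by pressure, at 600 MPa for 4 minutes, are smoother, and 20–30 mg calcium per gram of protein raises both hardness and G′. Calcium can also strengthen heat-set gels of alkali-extracted pulse proteins. Whether the mismatch extends to other proteins, concentrations or salts isn't established.

Hardness alone is fine when you only need to know how firm the finished product is under compression. By default, when calcium softens a heat-set pulse gel, report lower hardness, inspect a cut face, and don't call the gel less stiff without measuring G′.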